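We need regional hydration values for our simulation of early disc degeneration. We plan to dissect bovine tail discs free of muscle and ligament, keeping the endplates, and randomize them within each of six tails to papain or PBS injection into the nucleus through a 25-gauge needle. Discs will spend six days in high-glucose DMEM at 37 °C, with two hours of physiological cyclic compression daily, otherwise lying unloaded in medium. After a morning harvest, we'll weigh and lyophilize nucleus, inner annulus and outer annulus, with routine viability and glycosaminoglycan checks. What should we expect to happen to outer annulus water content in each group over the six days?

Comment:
Our first instinct is that papain will degrade nucleus proteoglycan and reduce its water retention, while the outer annulus stays about the same in both groups. Could the enzyme reach far enough to change that? It may well spread into the inner annulus over six days, but the outer lamellae are distant, dense and comparatively poor in proteoglycan, so we expect a smaller direct effect there. The puncture seems minor too, since a 25-gauge track is narrow relative to a bovine disc and both groups receive one.

What we do to the outer surface matters more. In the tail, the annulus is enclosed by surrounding tissue and held under continual load by muscle tone and ligament tension. We are stripping that away and exposing it directly to medium. The endplates restrain the nucleus, but they do not cover the sides. Even the outer annulus has enough fixed charge to draw in water, and its cut surface fibers can loosen and let the lamellae swell. High-glucose DMEM will not oppose this appreciably, because it is roughly isotonic and the glucose diffuses into the tissue.

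Would our compression reverse the uptake? Two hours will expel some fluid, but the discs then have twenty-two hours to regain it, and a morning harvest catches them after the unloaded night. Papain might alter the final amount by lowering nucleus pressure and slackening the annulus, yet both groups face the same bath. Similar values at harvest could therefore look like preserved hydration when both have drifted upward, and we would risk building culture swelling into our simulation.

We expect outer annulus water content to rise in both PBS and papain discs, probably by several percentage points, with a smaller difference between groups. We are fairly sure of the rise, though its size is a rough estimate. We will add one freshly dissected disc per tail, sampled by region on day zero, to anchor the model's hydration values.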